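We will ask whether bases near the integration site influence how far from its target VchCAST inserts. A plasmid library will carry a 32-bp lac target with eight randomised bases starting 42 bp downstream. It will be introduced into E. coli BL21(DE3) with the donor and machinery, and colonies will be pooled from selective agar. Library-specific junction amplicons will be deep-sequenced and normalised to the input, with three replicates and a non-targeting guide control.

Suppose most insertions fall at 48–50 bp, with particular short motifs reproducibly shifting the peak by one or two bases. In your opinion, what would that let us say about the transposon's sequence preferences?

Insertion-distance mapping is conventionally done on chromosomal targets. It relies on double-stranded, negatively supercoiled DNA that Cascade can open, access to host factors, and repair that preserves the junction. A plasmid in E. coli supplies all of these.

Replication and transcription could nevertheless differ enough to affect insertion. To create a false preference, however, they would have to shift the position by a base or two according to the particular short motif present. All variants share a backbone and host, so such effects should mainly alter overall efficiency. The 48–50 bp peak also matches normal VchCAST spacing.

Recovery bias is another possibility, since the chromosome carries lac sequences and variants may amplify unequally. Library-specific primers exclude chromosomal junctions, input normalisation handles uneven representation, and nearly identical amplicons are unlikely to differ enough to manufacture motif-specific shifts.

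The result would therefore support a real local sequence preference: the guide sets a narrow window, and nearby bases help select the exact site within it, most plausibly through TnsB. Aligning sequences on the five-base target-site duplication should show a preferred motif that the insertion follows as its position changes. The conclusion covers the randomised window at this target, and does not imply that any motif is strictly required.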